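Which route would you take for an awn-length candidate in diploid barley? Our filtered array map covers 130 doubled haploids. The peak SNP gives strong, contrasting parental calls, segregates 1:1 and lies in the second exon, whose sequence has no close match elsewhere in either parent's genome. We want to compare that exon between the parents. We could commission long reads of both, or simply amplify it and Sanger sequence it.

You are relying on a marker call as evidence that both parents carry a sequence, so it is fair to ask whether anything else could produce the signal. In an allopolyploid such as oilseed rape, something can. One parent may lack a whole segment while a SNP within it segregates normally, apparently because the probe reads the equivalent segment in the other subgenome. The primers designed for an allele comparison then work in only one parent.

That requires a second sequence similar enough to bind the probe. Your barley has no second subgenome, and your exon has no close paralogue. Losing it would remove the signal, yet both parents call strongly.

Take the PCR route. Design primers around the exon, amplify each parent, sequence both strands, and compare the alleles as usual.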